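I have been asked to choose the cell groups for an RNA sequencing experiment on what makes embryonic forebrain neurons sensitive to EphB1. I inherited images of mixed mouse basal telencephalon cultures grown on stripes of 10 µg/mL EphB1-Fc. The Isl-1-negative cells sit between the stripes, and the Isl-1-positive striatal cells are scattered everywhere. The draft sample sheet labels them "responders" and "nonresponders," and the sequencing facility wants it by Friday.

The whole comparison rests on that second label, and I cannot support it yet. Halting a cell can take more protein than turning one away, so interneuron avoidance does not show that the striatal cells had enough. I could end up sequencing two responsive populations.

First I will coat stripes with 50 µg/mL EphB1-Fc clustered with 80 µg/mL anti-human IgG, alongside 10 µg/mL with 30 µg/mL antibody. Each needs an Fc control matched in molarity and antibody. After two days I will calculate D_on/(D_on + D_off) for each population, where D is somata per unit area on or off the stripes.

If striatal preference rises above 0.5 while controls stay near it, the label has to go, although I would need time-lapse imaging to call that arrest. If it stays flat, I will compare Src phosphorylation at tyrosine 418 on and off the stripes, since a difference would justify more protein. The threshold is poorly established, so our own lot needs testing. The sample sheet can wait.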